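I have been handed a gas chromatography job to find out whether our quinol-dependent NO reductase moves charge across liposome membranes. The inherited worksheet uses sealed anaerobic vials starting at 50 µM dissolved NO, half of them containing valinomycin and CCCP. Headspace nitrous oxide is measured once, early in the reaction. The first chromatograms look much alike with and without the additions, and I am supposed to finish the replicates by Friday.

A quick verdict of "electroneutral" could mistake a suppressed uncoupled rate for an absent gradient. Valinomycin can inhibit this type of enzyme, and losing about a third of the activity would flatten a 1.5-fold stimulation. Measuring product by chromatography does nothing to prevent that. The evidence comes from one enzyme, so I need to check ours.

I will first run detergent-solubilised protein with solvent, valinomycin, CCCP and both, keeping our doses and donor. If the CCCP rate divided by the solvent rate is near 1, fresh liposomes will get CCCP alone, starting at 10 µM.

The single early sample must go too. Above roughly 20 µM, NO may inhibit uncoupled vesicles preferentially. I need time courses to exhaustion, with dissolved NO tracked and gas equilibration fast enough to resolve rates. Then I can divide the uncoupled rate by the coupled rate at one concentration, probably 5–10 µM.

A ratio near 2 would support electrogenicity once donor artefacts are excluded. If it stays near 1, I will ask for a direct membrane potential measurement.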